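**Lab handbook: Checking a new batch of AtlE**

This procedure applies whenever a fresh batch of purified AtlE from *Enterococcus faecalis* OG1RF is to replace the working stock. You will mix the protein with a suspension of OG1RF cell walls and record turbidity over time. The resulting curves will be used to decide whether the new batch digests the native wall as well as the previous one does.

Normal walls are the correct substrate here. Special substrates come into play when a zymogram may be overlooking an enzyme. In strain JH2-2, for example, AtlE goes undetected in gels containing parental walls but shows up on autoclaved cells of a poorly cross-linked mutant. This procedure uses purified OG1RF enzyme on its own strain's walls in suspension, where digestion works without weakening.

1. **Prepare walls from wild-type OG1RF.** Do not borrow JH2-2 material, which this enzyme barely digests in suspension.

2. **Harvest the substrate culture at an OD600 of about 0.3.** AtlE digests unstripped walls from exponential growth better than those from stationary phase, so a late harvest could make good protein look poor.

3. **Leave the wall polymers attached.** Omit any trichloroacetic acid or HCl treatment. This is the most important precaution, since acid stripping abolishes digestion by AtlE. Check the preparation record before using frozen walls.

4. **Divide one well-mixed suspension among all reactions.** Keep starting turbidity, buffer, volume and temperature equal, so that differences can be attributed to the enzyme batches.

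5. **Add equal protein amounts of the new and previous batches to separate replicate reactions.** Include walls with storage buffer alone to reveal settling or background lysis.

6. **Read turbidity at fixed intervals, mixing before each reading.** Settled walls can otherwise be mistaken for digested ones. Calculate the percentage decrease as 100 × (starting OD − current OD) / starting OD, and subtract the corresponding value for the buffer control.

7. **Compare the early, linear parts of the curves.** Batches with different activities may eventually reach the same plateau, so the final reading alone can mislead.

Accept the new batch if its rate on normal, unstripped OG1RF walls matches the previous batch within the assay's usual variation.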